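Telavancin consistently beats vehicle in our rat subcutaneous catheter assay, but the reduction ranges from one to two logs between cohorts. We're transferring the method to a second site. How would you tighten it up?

A consistent win of one to two logs is a healthy assay, so I would standardize it without redesigning it. With an SD around 0.7 and six to eight rats per arm, sampling error alone could produce most of that spread. Plot vehicle and treated counts separately by cohort. Shifting vehicle counts suggest inoculum, surgery or recovery, while steady controls with shifting treated counts suggest drug exposure or timing.

Give both sites the same frozen single-use bacterial stocks and catheter lot. Fix the growth phase, segment length, rinsing, pocket position, and rat supplier, sex and weight range. Specify whether segments go in intact or split lengthwise (opened lumen down against the tissue), and keep your current format, since tissue plugging an intact lumen may limit drug access. Plate every inoculum, aiming for within 0.3 log of target, and count three spare segments if you precolonize. Hold the interval from infection to first dose to within an hour, since biofilm age strongly affects killing. During transfer, include three or four rats harvested when treatment starts, to separate killing from growth inhibition.

Use one telavancin lot and formulation, prepare it fresh, and dose by current weight. It sticks to plastic, so standardize containers and avoid storing dilute solutions. For MIC checks, use the current CLSI method with DMSO and 0.002% polysorbate 80. Harvest at a fixed time after the last dose, such as 24 hours, and rinse segments to limit carryover.

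Sonication is the step I would most expect to differ between sites. Specify tubes, volume and bath position, with something like 30 seconds of vortexing either side of five minutes at 40 kHz. Before using animals, have both labs process segments from one colonized batch and aim for agreement within 0.3 log.

Then run a bridging cohort at each site with about eight rats per arm, randomized, counted blind and analysed per rat. Agree on acceptance criteria beforehand, such as vehicle counts within 0.5 log of your historical mean and a significant reduction compatible with your usual range. If the new site misses, swap operators for a run and compare plasma levels before altering the dose.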